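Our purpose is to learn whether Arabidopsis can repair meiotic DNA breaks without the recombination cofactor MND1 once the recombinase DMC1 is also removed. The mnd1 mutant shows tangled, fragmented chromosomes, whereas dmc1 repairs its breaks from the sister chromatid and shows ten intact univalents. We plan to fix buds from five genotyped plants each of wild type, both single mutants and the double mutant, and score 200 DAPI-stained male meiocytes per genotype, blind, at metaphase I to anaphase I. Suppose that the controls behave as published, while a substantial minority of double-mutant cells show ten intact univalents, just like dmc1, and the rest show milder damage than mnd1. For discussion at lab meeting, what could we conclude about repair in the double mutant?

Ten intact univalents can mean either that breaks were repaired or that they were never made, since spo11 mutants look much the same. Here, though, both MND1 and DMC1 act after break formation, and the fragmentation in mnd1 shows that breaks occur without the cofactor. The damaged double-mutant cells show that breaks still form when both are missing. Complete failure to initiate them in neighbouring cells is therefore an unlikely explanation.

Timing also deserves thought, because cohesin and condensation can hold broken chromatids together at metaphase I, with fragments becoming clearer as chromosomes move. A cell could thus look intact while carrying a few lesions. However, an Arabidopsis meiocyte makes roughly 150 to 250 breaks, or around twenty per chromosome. Could even a modest share of that load stay hidden throughout your scoring window? The mnd1 control shows that you can see severe damage, but its tangled chromosomes may be torn as they pull against each other. A univalent has no partner to pull against, and each broken piece can remain attached to the sister chromatid. Arm cohesion is released at anaphase I, which should expose some fragments, but cohesion around the centromere lasts until anaphase II. Every cell you score therefore still has its sisters joined. That does not tell you how much damage is concealed, but it means that repaired and merely supported chromatids could look alike.

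You could conclude that removing DMC1 makes the meiosis I phenotype milder, but repair would remain unproven even in the tidy cells. Score about fifty cells per genotype at anaphase II to early telophase II, and compare seeds per silique with both single mutants. Claim restored repair only if fragmentation stays near the dmc1 level after sisters part. I am confident that this test is needed, though unsure of its outcome.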